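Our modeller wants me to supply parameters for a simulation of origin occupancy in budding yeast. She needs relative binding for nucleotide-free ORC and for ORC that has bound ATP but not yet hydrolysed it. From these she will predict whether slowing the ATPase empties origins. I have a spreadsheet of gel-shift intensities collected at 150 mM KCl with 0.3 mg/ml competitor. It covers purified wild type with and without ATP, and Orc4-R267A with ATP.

Her prediction hinges on what I use for the state before hydrolysis. The R267A column looks ready-made, but this mutant loses ATP-stimulated binding in stringent shifts, however normal it appears by mild footprinting. Entering it would make occupancy in that state about sevenfold too low, and the simulation would empty origins because of my choice.

That parameter should come from wild type with ATPγS, so I need new gels. I will test both proteins below saturation with ATP, ATPγS and an apyrase-pretreated mix without nucleotide, alongside Orc1 Walker A and disrupted-origin controls. I will also check that little ATPγS is consumed during incubation.

The values to send are single-ORC shifted/(shifted + free), divided by the same gel's value for wild type with ATP. I anticipate about 1 with ATPγS and roughly 0.15 without nucleotide. If R267A remains low throughout, it stays out of the wild-type model.

I must tell her that these are occupancies for ORC alone, on one origin in one buffer. They do not justify assigning equal dissociation rates.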